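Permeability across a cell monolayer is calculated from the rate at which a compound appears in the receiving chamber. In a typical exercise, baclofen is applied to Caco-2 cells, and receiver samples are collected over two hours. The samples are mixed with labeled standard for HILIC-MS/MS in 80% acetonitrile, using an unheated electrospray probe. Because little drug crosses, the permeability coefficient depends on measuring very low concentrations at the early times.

Most analysts would select [M+H]⁺ at m/z 214 and increase the nebulizing gas. Under these conditions, however, more gas and faster LC flow can transfer an amine's signal almost wholly to [M+ACN+H]⁺. Total signal may rise while the monitored ion vanishes, taking the early time points with it.

Begin instead with on-column scans, measuring m/z 214 and 255 as each flow is varied. The adduct may resist declustering. When it dominates despite strong drying, use it as the precursor, choose fragments of the drug's skeleton and calibrate against the labeled standard's adduct with the source settings held constant.

The attainable quantification limit can be about sixfold lower for tranexamic acid, but support is limited to that analyte and one instrument model. Compare both baclofen precursors in receiver buffer, keep the better one, and verify accuracy within ±20% and CV at most 20% at the earliest expected concentration.

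Finally, calculate apparent permeability as (dQ/dt)/(A × C₀), where Q is the cumulative amount transported, corrected for sampling, A is membrane area and C₀ is initial donor concentration.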